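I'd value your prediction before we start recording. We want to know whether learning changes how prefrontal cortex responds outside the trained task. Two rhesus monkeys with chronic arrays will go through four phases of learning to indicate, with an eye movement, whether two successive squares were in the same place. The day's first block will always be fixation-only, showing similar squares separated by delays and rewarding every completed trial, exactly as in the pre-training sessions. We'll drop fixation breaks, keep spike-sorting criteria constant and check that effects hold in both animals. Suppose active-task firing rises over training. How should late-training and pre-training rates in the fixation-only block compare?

Let's draw two routes to higher firing in the active task. Training could change the circuit's response to these stimuli, or it could recruit activity only when the task is being performed. The same neurons and synapses receive similar squares in both blocks, so lasting changes should carry over at least partly. As a rough illustration, if active firing rises from 10 to 14 spikes per second and a quarter to a half of that carries over, we gain 1 to 2 spikes per second in the passive block.

Now we should ask whether the monkeys might covertly match the squares. If matching adds 4 spikes per second, they would need to do it on a quarter to a half of passive trials to produce that whole gain. But this block always comes first, never requires a choice and rewards every completed trial. At roughly 100 trials a day, they get thousands of demonstrations over a few months that comparison earns nothing. A habit persisting for the first ten trials would add only about 0.4 spikes per second. Some automatic retention may remain, but sustained task performance is the less likely explanation.

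What about motivation running out? Thirst declines over an hour or two, while this block probably takes some ten minutes at the start, just as it did before training. We are therefore comparing similarly motivated animals, and satiety has little time to act. Nor has that day's active task yet occurred, so it cannot leave a short-lived aftereffect.

We should expect late-training rates in the fixation-only block to exceed pre-training rates, probably by less than the active-task increase. The active rise does not guarantee this, but partial transfer is the likeliest outcome. An increase that persists through the block in both animals, including at untrained locations if available, would support a change extending beyond task execution.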